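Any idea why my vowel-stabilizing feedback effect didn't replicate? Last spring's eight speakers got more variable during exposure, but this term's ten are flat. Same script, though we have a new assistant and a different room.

My best bet is that the first result overestimated the effect, or the second missed a modest one. Variability estimates are noisy, and groups of eight and ten can easily disagree. With a new room and assistant, though, I'd check delivery before settling on that.

1. The cohorts may not really differ. Plot each person's log ratio of exposure to baseline variability, and get a confidence interval for the difference between cohorts. See whether one or two people carried last spring's result. If the interval comfortably includes zero, pool them with cohort as a factor.

2. This term's speakers may have heard less stabilization. The same script can run with a different LPC order, voicing threshold or set of medians, and the assistant may be skipping tuning that was never written down. Natural deviations are small, so tracking and filtering errors can leave much of the spread even under a full clamp, with correct targets in the logs. Compare the spread in headphone and microphone recordings offline for each speaker in both terms. If compression is weaker now, restore tuning for each speaker. If it's weak in both, pilot a gain nearer 0 and remeasure before running more people.

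3. Their natural voice may be getting through. Quieter playback, less masking noise, poor earphone fit or direct monitoring on the interface would all dilute the manipulation. Measure levels at the earphones, repeat the loopback test, and confirm that muting the software silences the voice feedback.

4. The baseline or measurement may have changed. Less practice or a noisier room can inflate baseline variability and hide a rise, while mistracked formants could have created last spring's. Compare raw baselines, and reanalyze both sets blind with identical windows and exclusions.

Start with the plot and the recordings, which should take an afternoon. Then have the assistant run you as a participant, ideally with last spring's tester watching, since that exposes differences in instructions and setup quickly.

If everything matches, treat the effect as unconfirmed. Run a fresh sample sized for the pooled estimate or something smaller (about 34 people for 80% power at a paired effect size of 0.5), with a counterbalanced normal-feedback session, because fatigue alone can raise variability.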